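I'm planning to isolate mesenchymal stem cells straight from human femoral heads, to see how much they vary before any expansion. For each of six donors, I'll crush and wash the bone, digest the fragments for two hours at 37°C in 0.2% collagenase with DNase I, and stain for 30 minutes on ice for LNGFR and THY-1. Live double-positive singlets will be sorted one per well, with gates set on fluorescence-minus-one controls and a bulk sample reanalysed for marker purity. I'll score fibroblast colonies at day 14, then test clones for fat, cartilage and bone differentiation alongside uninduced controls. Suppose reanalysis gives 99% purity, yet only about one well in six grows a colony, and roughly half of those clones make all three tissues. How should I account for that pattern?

Reanalysis confirms that the sorted cells carry both markers, which leaves open what they can do. THY-1 became a mesenchymal marker largely in cultured cells, where adherence had already removed most blood cells. Fresh marrow lacks that selection and contains THY-1-positive blood progenitors. These are generally LNGFR-negative or dim, however, and LNGFR is well suited to identifying fresh marrow stroma. They would have to fill most of the double-positive gate to explain five barren wells in six, which is unlikely. They also form no fibroblast colonies, so they cannot explain differences among the clones.

Colony assays also assume that a cell can attach and divide, which is harder alone after digestion and sorting. Some capable cells will fail, making one in six a lower bound, but that is a good yield for fresh single cells and an enormous enrichment over unsorted marrow.

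The pattern is best read as real functional heterogeneity within a marker-pure stromal population. About 17% of sorted cells form colonies under these conditions, and about 8% found clones that make all three tissues. The other clones have more restricted potential, while the non-growers probably include mature, quiescent or senescent stromal cells. The 99% purity is fully compatible with those figures.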